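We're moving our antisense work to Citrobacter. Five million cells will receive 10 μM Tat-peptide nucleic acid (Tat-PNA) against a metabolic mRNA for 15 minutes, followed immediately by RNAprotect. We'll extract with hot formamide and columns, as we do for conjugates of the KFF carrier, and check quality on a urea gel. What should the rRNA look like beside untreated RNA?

Decay during harvesting is what most people would fear, but your immediate stabilisation covers it. You are, though, carrying a method over from one additive to a related one. Sample preparation can be sensitive to what the sample has been given, so success with a relative is no guarantee.

Biologically, I'd expect matching bands. In Salmonella, however, Tat-PNA followed by hot formamide substantially changes the apparent sizes of 23S and 16S despite cleanup, for reasons unknown. Lysozyme extraction avoids this, and it isn't reported with free Tat or 5 μM KFF conjugate. Citrobacter may show it too, though I can't predict the direction or distance, and you might then discard good cultures as damaged.

Pilot the extraction with your actual targeting and scrambled conjugates. Divide each treated culture between formamide and a 5-minute, room-temperature lysis in TE with 0.5 mg/mL lysozyme, keeping the columns identical. Run 60–100 ng beside an equal amount of untreated RNA. If only the formamide lanes are displaced, adopt lysozyme for all samples.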